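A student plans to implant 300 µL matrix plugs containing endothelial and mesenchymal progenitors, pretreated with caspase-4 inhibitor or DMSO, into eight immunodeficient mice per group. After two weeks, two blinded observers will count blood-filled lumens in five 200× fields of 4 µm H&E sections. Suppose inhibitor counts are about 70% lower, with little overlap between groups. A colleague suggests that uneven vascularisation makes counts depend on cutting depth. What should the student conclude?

It helps to follow the vessels from plug to count. Cells assemble into tubes, some connect to the host and fill with blood, and a thin slice samples those. Your colleague is right that the rim and core can differ. But to create a 70% gap, sectioning would have to hit roughly threefold richer regions consistently in controls. With both groups cut alike, depth mainly adds scatter between plugs, and little overlap across eight mice per group shows that the effect exceeds that scatter. Using the same depth and field selection rule for every plug is sufficient.

The count also leaves behind unperfused tubes, and H&E does not distinguish implanted from host endothelium. Blood lost during processing should affect both groups similarly, so it is unlikely to create the difference. These points define the endpoint as perfused vessel density.

The student should conclude that inhibitor pretreatment substantially reduced perfused vessel density at two weeks, by about 70% relative to DMSO. Cutting depth is an unlikely explanation. The result supports a role for caspase-4 in the progenitors' ability to build functional vessels, though it does not identify which cell type or step is affected, and a knockdown would confirm the target.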